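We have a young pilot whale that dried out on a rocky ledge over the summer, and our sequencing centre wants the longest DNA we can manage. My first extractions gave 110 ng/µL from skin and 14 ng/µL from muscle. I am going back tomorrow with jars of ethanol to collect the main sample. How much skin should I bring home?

Picking skin on those numbers could leave you with the shortest DNA, since yield does not reveal fragmentation. Once a carcass mummifies, its exposed surface often holds more damaged DNA than the protected flesh. Bring home deep back muscle, enough for several extractions to allow for the weak yield, and store it bagged at −20 °C. Save the ethanol for a spare piece of skin. Reports from dolphins conflict and your whale may differ, so check both existing extracts by electrophoresis today to see which runs longer.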